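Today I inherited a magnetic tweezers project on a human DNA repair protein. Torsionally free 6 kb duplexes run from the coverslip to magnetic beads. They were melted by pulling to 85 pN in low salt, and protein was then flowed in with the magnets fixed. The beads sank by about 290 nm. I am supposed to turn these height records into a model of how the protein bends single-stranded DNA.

Bead height reports tether extension under a fixed total pull. The magnets do not determine how that pull is divided between strands. After peeling, one strand is taut while its partner usually dangles from the tether. Should our protein fasten them together, each would feel 42.5 pN, and the bead would sink without any bending.

I will size this first using x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). Until I have a fit in our buffer, I will take L = 0.565 nm/nt, p = 0.72 nm, S = 800 pN and kT = 4.11 pN·nm. Then x(85) − x(42.5) is near 0.05 nm/nt, or 300 nm over our construct. That is essentially our signal, which favors coupling without proving it.

So the bending model must wait. I need tethers anchored to glass and bead through the same strand, with the other digested. After checking their bare elasticity, I will repeat at the same force and salt, using binding and washout rates to confirm occupancy. If the drop largely vanishes, it required both strands. Any model will come from these new tethers, measured at several forces.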